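At a glance, the biggest yeast colonies on a gene-editing plate look like the successes. If the plasmid uses two copies of the GAL1 promoter, they tend to be failures. The copies probably recombine, discarding editing machinery and freeing those cells to grow. Where an intervention is expensive, vigorous growth can mark the cells in which it worked least.

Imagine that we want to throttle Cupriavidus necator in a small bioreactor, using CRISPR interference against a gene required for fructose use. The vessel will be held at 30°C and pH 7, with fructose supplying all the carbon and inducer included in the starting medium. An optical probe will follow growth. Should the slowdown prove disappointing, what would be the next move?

The reactor, like the plate, lets cells multiply according to how little they are affected. Weakly repressed bacteria are its big colonies, except that they are stirred in with everyone else. Their growth could persuade us to abandon a useful target. We cannot pick around them, and they may have no mutation to screen for.

We can, however, change when repression begins, and later sometimes works better. In Pseudomonas putida, postponing induction can deepen a roughly threefold slowdown to fivefold. Selection is only a proposed explanation, and Cupriavidus needs its own test. Start a vessel without inducer, wait for early exponential growth, and give the original dose while enough fructose remains for more than three doublings, so that existing enzyme can be diluted. Then compare its lowest growth rate with that under the original schedule, excluding the final period of fructose depletion.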